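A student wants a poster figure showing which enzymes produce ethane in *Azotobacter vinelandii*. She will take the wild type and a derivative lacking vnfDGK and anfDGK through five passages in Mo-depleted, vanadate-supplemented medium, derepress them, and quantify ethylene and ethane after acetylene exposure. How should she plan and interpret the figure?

1. Why is the customary choice of the mutant as a blank wrong here?

It assumes inactivity without Mo, yet this mutant, starved with vanadate, roughly equals its parent in both gases.

2. Would ethane identify Vnf or Anf proteins?

Ethane alone would not, because cells lacking both enzymes make it too.

3. How should she decide on her control?

She should compare both strains with and without 1 µM Mo, alongside cell-free blanks. She should label the depleted mutant a negative control only if it gives background readings while the wild type is active.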